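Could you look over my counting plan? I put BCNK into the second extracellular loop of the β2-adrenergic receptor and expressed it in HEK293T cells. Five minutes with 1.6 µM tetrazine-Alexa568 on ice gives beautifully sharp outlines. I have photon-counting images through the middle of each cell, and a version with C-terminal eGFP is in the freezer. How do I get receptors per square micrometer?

Thaw the eGFP construct, because those sharp outlines may represent only about 20% of your receptors. Solution rate constants overpredict labeling on cells, where the reaction slows sharply after a minute or two. Longer or warmer incubations gain little, and more dye risks damage for a modest return. That percentage has limited support and other labs report mixed results, so check yours:

1. Unquench some dye with 500-fold excess BCNK for 30 minutes.
2. Run fluorescence correlation spectroscopy on this and on soluble eGFP at your imaging settings. Each brightness, B, is count rate divided by particle number.
3. Stain as before and image 15-40 cells without saturating the detector. Use the same membrane mask for both colors.
4. Convert each signal with N = mean counts / (pixel dwell time × B). Divide N(eGFP) by 0.8 to include dark molecules.
5. Report N(dye) / N(eGFP) as efficiency and N(eGFP) / (πw₀z₀) as density, using your lateral and axial focal radii.

Cells lacking BCNK should barely stain, and efficiency should be similar in dim and bright cells.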